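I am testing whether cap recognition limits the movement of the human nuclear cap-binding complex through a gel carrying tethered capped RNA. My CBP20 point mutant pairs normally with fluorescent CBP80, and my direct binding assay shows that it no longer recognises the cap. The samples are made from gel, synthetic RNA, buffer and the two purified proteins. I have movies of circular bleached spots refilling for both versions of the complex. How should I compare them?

The concern with a pocket mutant is that it can assemble properly while losing contact with some other slow partner. That happens in nuclei with influenza PB2 F363A, which forms polymerase trimers but associates poorly with RNA polymerase II, so its speed cannot be credited to lost cap binding. Your samples contain no other proteins, and you have already verified the intended defect. You can go ahead with the usual comparison.

For each frame, calculate (spot − background)/(reference − background), using an unbleached region as the reference, and divide by the prebleach mean. Find t½, the time taken to climb halfway from the first postbleach value to the plateau. For a uniform circular spot of radius w, the apparent diffusion coefficient is about 0.22w²/t½. Compare independently prepared gels with matching spot sizes, RNA loading and protein concentrations.

If the mutant is faster, conclude that cap recognition slows the complex in this gel. If the two match, cap recognition is probably not a major restraint under these conditions.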